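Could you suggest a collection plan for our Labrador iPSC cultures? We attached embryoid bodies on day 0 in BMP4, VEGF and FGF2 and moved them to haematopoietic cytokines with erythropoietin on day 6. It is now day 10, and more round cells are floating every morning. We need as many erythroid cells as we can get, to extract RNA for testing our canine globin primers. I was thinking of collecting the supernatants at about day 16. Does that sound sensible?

Most people would let the floating cells build up and collect them when they are plentiful, and that is the right plan for you.

Waiting causes trouble when the target is CD34+CD45+ progenitors. In canine cultures like yours, those appear around days 6–7 and can be lost by day 9, even as the supernatant gets busier. You want erythroid cells, however, and those are what accumulate through about day 18. You have no need to restart for an early harvest or book a progenitor sort.

1. Continue feeding with your current medium. At each change, gently spin down the spent medium and return the cells to their wells.
2. At about day 14, count a small sample and check viability. The expected course rests on limited experience, so let the health of your own cultures guide the final date.
3. On day 16, collect the supernatants, rinse the wells gently and pool the rinses with them. You can leave the attached layer behind.
4. Centrifuge at about 300 × g for five minutes, resuspend in PBS and count the viable cells.
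5. Stain a cytospin from a small aliquot to confirm erythroid morphology. A reddish pellet is encouraging, but it does not measure purity.
6. Pellet the remaining cells, lyse them promptly and extract RNA with a DNase step. Make cDNA, and include no-reverse-transcriptase and no-template controls when you test the primers.
7. If you want a second batch, refeed the wells and collect again on day 18.

Expect embryonic and fetal-type globin transcripts, since blood formation in this system appears to be mainly primitive. A weak signal with an adult globin primer pair would therefore not prove that the pair is faulty. Test that pair on RNA from adult dog marrow or reticulocytes before rejecting it.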